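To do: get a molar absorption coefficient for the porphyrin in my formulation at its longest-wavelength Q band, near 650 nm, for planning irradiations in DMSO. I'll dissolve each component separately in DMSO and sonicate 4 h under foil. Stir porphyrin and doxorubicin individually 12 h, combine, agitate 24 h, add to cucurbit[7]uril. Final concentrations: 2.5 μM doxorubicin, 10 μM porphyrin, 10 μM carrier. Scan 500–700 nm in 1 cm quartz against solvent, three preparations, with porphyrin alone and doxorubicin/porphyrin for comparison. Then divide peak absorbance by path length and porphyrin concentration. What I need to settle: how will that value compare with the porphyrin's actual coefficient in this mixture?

I'll begin with the size of the signal. A free-base porphyrin's last Q band typically has a coefficient of roughly 3,000–8,000 M⁻¹ cm⁻¹, so 10 µM in a 1 cm cell gives an absorbance of about 0.03–0.08. That is far from saturation, and a baseline error of 0.001–0.002 amounts to a few percent. Cucurbit[7]uril is not very soluble in DMSO and could scatter light, but there is only about 12 µg/mL of it. I expect little haze, and any would show as a raised baseline beside the band.

Could doxorubicin add absorbance that I wrongly assign to the porphyrin? At 2.5 µM, it gives only about 0.03 at its own maximum near 480–500 nm. It would need to retain roughly a sixth of that at 650 nm to cause a 10% error, whereas its absorption there is ordinarily almost nil.

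I also wonder whether binding or the long preparation changes the porphyrin. Complexation could shift or reshape the band, but that belongs to the coefficient in this mixture, which is the quantity I want. Only loss of material would spoil the concentration I divide by, and substantial precipitation or decomposition seems unlikely at 10 µM in DMSO protected from light. The two comparison samples will show whether either partner alters the band.

I expect the calculated value to match the actual coefficient in this mixture to within roughly 5–10%, limited mainly by baseline and stock accuracy. I would multiply the baseline-corrected peak absorbance by 100,000 to get M⁻¹ cm⁻¹ and use that for the DMSO irradiations.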